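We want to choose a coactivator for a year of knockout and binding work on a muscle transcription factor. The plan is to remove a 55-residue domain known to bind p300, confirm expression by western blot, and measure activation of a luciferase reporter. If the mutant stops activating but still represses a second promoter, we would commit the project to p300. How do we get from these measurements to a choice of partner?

The usual argument runs from lost activity to deleted domain to known partner. Its first link is unsafe, because a large internal deletion can abolish an activity residing in an intact neighboring segment. That is established for one activity of adenoviral E1A, in reporter assays in one cell line, and you should not assume your factor is exempt.

Consider what produces each reading. Luciferase reports what the whole altered protein can do. The blot shows that it is present, and repression shows that another function survives. All three could look identical whether activation resides in the domain or beside it. You therefore need constructs for which those alternatives predict different results.

1. If activation resides next door, small cuts there may abolish it while small cuts in the domain spare it. Cover the domain and both flanks with deletions of 10 to 25 residues, leaving no gaps. Compare each with wild type and empty vector.

2. If the domain is essential, nothing lacking it should work. Truncate from both ends and test fragments without it. Tag them and check their specificity, since fragments can lose epitopes, act weakly or work in normally unresponsive cells.

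3. Every deletion changes both length and sequence. Wherever a small one abolishes activity, especially between domains, restore the length with scrambled or unrelated residues. Recovery suggests a spacer. Failure despite normal expression and localization suggests that the sequence matters. Test activation and repression separately, since their needs may differ.

Now combine the results. A fragment that works with the original specificity shows that the missing domain is not essential. If it contains the only flank where a small deletion loses activity, and the domain's own small deletions are harmless, assign activation to that flank. Neither finding explains the large mutant's failure. If no such fragment works, the question remains open, so seek support from the internal deletions and their replacements.

Map activation first, then choose candidate partners for the segment that the map supports.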